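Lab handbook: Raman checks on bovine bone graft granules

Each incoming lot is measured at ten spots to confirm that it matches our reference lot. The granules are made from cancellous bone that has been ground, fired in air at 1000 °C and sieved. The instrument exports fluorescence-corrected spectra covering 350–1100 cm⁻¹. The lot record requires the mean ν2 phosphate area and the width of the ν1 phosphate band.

When bone retains its organic matrix, a shoulder near 393 cm⁻¹ overlaps ν2 phosphate and must be fitted separately and excluded. Firing at 1000 °C burns that matrix away, so these granules have no such shoulder and ordinary integration is appropriate.

1. Confirm that the lot and reference were measured with matching power, exposure and focusing procedure, because raw areas depend on acquisition conditions.
2. Draw a straight baseline between the flat regions near 375 and 500 cm⁻¹. These lie outside the band, so the line removes background without cutting into phosphate.
3. Integrate everything above that line. The whole band belongs to the mineral, and an added organic Gaussian would only fit noise or take away phosphate signal.
4. Record the full width at half maximum of ν1, near 960 cm⁻¹. Relative ν2 area increases as crystallinity decreases, so this width helps explain differences between lots.
5. Average the ten spots and compare them with the fired reference. Unfired bone is much less crystalline and would make an unsuitable standard.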